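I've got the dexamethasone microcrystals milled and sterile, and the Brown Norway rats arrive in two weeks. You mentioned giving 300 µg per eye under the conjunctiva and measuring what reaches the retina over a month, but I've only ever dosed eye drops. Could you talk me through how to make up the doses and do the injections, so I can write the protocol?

I'd give 10 µL of a 30 mg/mL suspension. Keep that volume the same in every rat, since the same dose in a large bleb can deliver less to the retina, possibly through leakage or greater loss to conjunctival blood vessels and lymphatics. Aseptically wet 30 mg of crystals with a little sterile saline containing 0.5% low-viscosity carboxymethylcellulose and 0.1% polysorbate 80, work it into a paste, and make up to 1 mL. Prepare it on the day, vortex before loading each dose, and inject promptly. Use a 25 µL Hamilton syringe with a 30G needle. If it blocks, move to 27G rather than diluting. Beforehand, assay a few doses expelled into tubes to confirm that you deliver 300 µg.

Anesthetize with isoflurane (3 to 4% for induction, about 2% for maintenance), or ketamine and xylazine if the nose cone obstructs you. Keep the rat warm, apply 0.5% proparacaine, and clean with 5% ophthalmic povidone-iodine. Under a microscope, tent the superotemporal conjunctiva with fine forceps, 1 to 2 mm behind the limbus. Slide the needle 2 to 3 mm posteriorly, bevel up and parallel to the sclera, keeping the tip visible. Inject over 10 seconds to raise a compact white bleb, wait 30 seconds, and pinch the entry as you withdraw. Record any reflux, exclude perforated eyes, and apply antibiotic ointment.

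Sample on days 1, 3, 7, 14 and 28, with five or six rats each. I'd dose one eye, so the fellow retina and plasma show the systemic contribution. Each dose is roughly 1.2 mg/kg in a 250 g rat, enough to cause weight loss, so include eye checks, daily weights for the first week and humane endpoints.

At collection, remove the depot first and save it for assay. Rinse the globe and lift out the retina with clean instruments, because one stray crystal can swamp the result. Weigh it and store at −80 °C for LC-MS/MS, keeping RPE/choroid separate.

Before the rats arrive, practice with dye on cadavers until you can reliably raise a bleb that doesn't leak.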